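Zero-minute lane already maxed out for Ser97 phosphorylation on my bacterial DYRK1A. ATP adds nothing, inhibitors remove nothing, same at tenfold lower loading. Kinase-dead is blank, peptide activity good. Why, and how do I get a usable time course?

Your DYRK1A almost certainly phosphorylated Ser97 to completion inside the bacteria. ATP has no sites left to fill, and inhibitors cannot remove existing phosphate. The blank kinase-dead and the lower loading argue against antibody background and blot saturation.

Ser97 is modified once, during folding, so it barely returns after lambda phosphatase stripping. Instead, make Y319E or Y319D and express from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C. Cold holds Ser97 back, while the mutation seems to mimic the tyrosine phosphorylation needed first, so cold-grown wild type won't respond. Leave Tyr321 alone, as acidic substitutions there cause aggregation. Purify cold, keep the kinase on its affinity resin, and check peptide activity.

Then start with 100 µM ATP and 5 mM MgCl2 at 37 °C, and sample at 0, 5, 10, 20, 40, 60 and 120 minutes into SDS buffer. Take the zero before adding ATP, normalise to total kinase, and test inhibitors in the linear phase, preincubating them for an hour. If you freeze single-use aliquots, check that a thawed one still responds.

Phosphatase coexpression or a short induction of one to two hours may lower the wild-type baseline, but may not restore a response. The mutant only approximates folding kinase, so confirm hits on wild type by cell-free translation with inhibitor present from the start. Your peptide assay can rank ordinary catalytic inhibitors, but can miss folding-selective ones.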